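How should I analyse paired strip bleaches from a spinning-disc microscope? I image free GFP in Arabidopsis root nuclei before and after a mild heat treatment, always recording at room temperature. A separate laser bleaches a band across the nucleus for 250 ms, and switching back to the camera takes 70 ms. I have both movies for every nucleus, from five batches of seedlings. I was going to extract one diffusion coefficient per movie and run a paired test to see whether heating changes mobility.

Pairing controls for differences between nuclei, but it cannot repair a biased fit. If heating leaves a few percent of GFP moving slowly, those molecules will sit in the band and bleach heavily. Your single coefficient could then drop with fast diffusion unchanged. Whether free GFP has a slow nuclear pool is contested, so check in your roots.

Solve ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ within each nuclear outline, with reflecting edges. Apply the bleaching rate k to the band for 250 ms, allow 70 ms of darkness, and tune k to the first image. Skipping diffusion during the bleach also underestimates mobility. Process the simulated signal like the measured one.

Fit the complete before and after curves with one pool first. Next try two, initially at 50 and 1 µm²/s with 5% slow, and vary those starts. Retain the second only where it removes a pattern in the averaged residuals that repeats across batches, looking especially at early frames.

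Finally, calculate paired changes in the fast coefficient and pre-bleach slow fraction separately, bootstrapping batches with the pairs intact.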